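**Handout: When cells notice the method**

Anyone stalling ribosomes to preserve their contacts with other proteins would expect more drug to preserve more contacts. However, long, strong cycloheximide treatment can weaken the signal between a regulatory protein and ribosomes. The cells probably respond by halting the start of translation, changing the state that was to be captured.

Gene delivery has a comparable difficulty. Primary cells from blood vessel walls often make very little protein from a plasmid, probably because the incoming DNA trips an immune alarm that suppresses expression. In each case, a step regarded as purely technical appears to provoke biology of its own.

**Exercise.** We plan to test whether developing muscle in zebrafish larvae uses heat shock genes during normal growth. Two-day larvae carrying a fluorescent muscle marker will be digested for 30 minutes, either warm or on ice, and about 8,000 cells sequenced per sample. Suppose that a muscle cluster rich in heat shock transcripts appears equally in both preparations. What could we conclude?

**Solution.** Both samples are alive throughout an intrusive step, so their agreement may reflect a shared reaction to it. Digestion resembles the plasmid, an intrusion that the method requires. Chilling resembles the drug, a supposed pause that cells can sense. Those comparisons cannot tell us which genes respond, but larval cells on ice are known to transcribe heat shock genes and a separate cold-induced set. We might therefore announce a developmental state that arose in the tube.

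The cluster's origin remains open, because cold digestion is no guarantee of native expression. Repeat with 10 mM 4-thiouridine in the light-protected dissociation buffers. Include an unlabeled digest, and intact larvae labeled equally long to reveal naturally fast turnover. Fix the cells in 80% methanol, alkylate overnight with 10 mM iodoacetamide, and quench with DTT. Discard sequenced molecules bearing at least two T-to-C conversions and recluster with the same settings. If the cluster merges with other muscle, and its genes are little labeled in intact larvae, preparation induced it. Persistence is less decisive, because labeling is incomplete.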